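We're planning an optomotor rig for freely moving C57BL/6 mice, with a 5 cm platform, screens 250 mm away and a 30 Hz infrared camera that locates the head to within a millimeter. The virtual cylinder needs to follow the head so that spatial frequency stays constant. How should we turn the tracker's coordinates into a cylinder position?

Bear in mind that your controller will be chasing something that can watch it work. When an adjustment is noticeable enough to make its target move, it creates the next error, and quicker adjustments may simply sustain an oscillation.

Here, moving the cylinder makes the stripes swell on one side. A rapid swell can agitate a mouse, probably because it looks like something looming. The mouse jerks, the cylinder follows, and the mouse jerks again. Millimeter accuracy won't prevent this, and the interruptions could lower measured acuity by an unknown amount.

So make the cylinder follow slowly, with more smoothing than tracker noise alone would call for. Start with the average of the last 20 positions, filling the buffer initially with the first valid one. Leave rotation and scoring angles unfiltered. The lag is about 0.3 seconds, and it costs little: a 10 mm offset at your screen distance alters spatial frequency by up to about 4%, until the mouse settles.

Twenty frames isn't an established optimum, so tune with live mice. Record head and center together, extend the window until shifts stop setting off chains of jerks, and hold it there for all groups.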